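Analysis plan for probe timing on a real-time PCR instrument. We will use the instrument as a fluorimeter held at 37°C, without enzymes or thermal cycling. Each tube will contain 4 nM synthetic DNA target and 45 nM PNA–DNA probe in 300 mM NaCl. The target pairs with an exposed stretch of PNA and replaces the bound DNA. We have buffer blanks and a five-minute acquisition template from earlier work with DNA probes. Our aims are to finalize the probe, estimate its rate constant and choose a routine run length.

Each trace arises as target binds the exposed PNA toehold and then works through the duplex, replacing one base pair at a time. Breaking strong PNA–DNA pairs probably slows this process, and warmth weakens the initial binding. The all-DNA expectation of about 10⁶ M⁻¹s⁻¹ from six bases therefore does not apply, and the existing template would end well before the reaction does.

Probe design. The toehold will be ten bases long, which is our most consequential choice. Rates increase roughly exponentially up to that length and only approach 10⁵ M⁻¹s⁻¹ there. Gains from longer toeholds are uncertain. Any shortening will come from the duplex, provided it stays stable. We will avoid self-complementary and purine-rich PNA and use natural D-DNA as the outgoing strand, because L-DNA is displaced more slowly.

Acquisition. With probe concentration R in large excess, the time to 90% signal is t90 ≈ 2.3/(kR). At 45 nM, we expect about nine minutes if k is 10⁵ M⁻¹s⁻¹ and 28 minutes if it is 3 × 10⁴ M⁻¹s⁻¹. We will add target to prewarmed tubes, note the delay before the first reading, and acquire every 30 seconds for 75 minutes. Tubes without target will track background.

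Estimation. We will fit pure-target traces to F(t) = F₀ + A[1 − exp(−k_obs·t)], with t measured from mixing, and report k = k_obs/R. The fitted plateau must agree with a matched mixture annealed to completion and read at 37°C. A flat-looking tail alone will not count as an endpoint. Parallel tubes at 90 nM should show twice the k_obs, and we will withhold a rate constant if they do not.

Routine timing. Runs will last at least the t90 calculated from our measured k. If that is inconvenient, we will raise the probe concentration as far as background allows. The expected rates derive from one family of unstructured sequences with a separate downstream reporter, so our own labels and GC content may change them.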